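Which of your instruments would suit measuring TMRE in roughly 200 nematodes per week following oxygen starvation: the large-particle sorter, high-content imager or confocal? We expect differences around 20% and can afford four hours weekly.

The high-content imager is the best fit, subject to one confocal check. It should handle 200 worms within your four hours, and the images let you exclude the intestine, where autofluorescence and trapped dye could easily hide a 20% difference.

I would set it up this way:

1. Load synchronized young adults with TMRE overnight before exposure. Pilot 100 nM to 1 µM and take the lowest concentration that gives a clear signal.

2. Put about five to ten worms per well in a black, glass-bottom 384-well plate, or a 96-well plate if you prefer easier handling. Immobilize them with 1 to 5 mM levamisole, avoiding azide because it collapses membrane potential.

3. Acquire brightfield and red fluorescence at 10x or 20x with fixed settings, and measure background-subtracted intensity in the head or pharyngeal bulb.

4. Stagger the exposures in batches of 40 to 50 worms, with groups interleaved and the same short delay before imaging. Potential can recover within minutes in air, so bring the worms to the instrument still sealed.

5. Include air controls in every batch, plus unstained and FCCP-treated worms each session.

If worms vary by about 30%, you will need roughly 35 to 40 per group to detect a 20% change. Repeat on at least three independent days and treat the day as your replicate.

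The confocal is better if you need individual muscle mitochondria or their morphology. At three to five minutes per worm, however, expect only 50 to 80 a week, so I would use it to validate a subset. Do this early, at 63x. After severe hypoxia, TMRE stains mitochondrial protein aggregates in worm muscle as bright puncta, which low magnification would blend into your signal, possibly hiding a 20% drop. If you see them in the region you measure, compare results with and without them. If that changes the answer, use the confocal, excluding the puncta and counting them separately.

The sorter wins if you scale up to thousands of animals or need to recover them. It is fast, but its signal includes the gut, and it gives you no image to check.

Use your first booking for a pilot of air, oxygen-starved and FCCP-treated worms. If the imager cannot cleanly separate FCCP from air after you have adjusted the loading, move to the confocal with fewer conditions.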